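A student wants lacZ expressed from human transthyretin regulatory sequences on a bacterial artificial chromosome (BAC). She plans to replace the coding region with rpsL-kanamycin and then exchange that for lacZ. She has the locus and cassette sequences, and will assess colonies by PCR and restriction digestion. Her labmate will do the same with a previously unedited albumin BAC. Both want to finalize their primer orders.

Colonies in this experiment arise when cells acquire kanamycin resistance and then multiply, so a usable clone requires both correct recombination and stable propagation.

**1. Why not simply point the cassette along the gene?**

Having its own promoter and being removed later do not make its direction harmless. At transthyretin, that direction has failed to give stable intermediates, whereas the opposite works. The cause is unknown.

**2. Which primers should the student order?**

Call the 50 sense bases before the start codon U and the 50 after the stop codon D. Read the cassette from promoter to kanamycin end. The forward primer is U plus the reverse complement of its last 24 bases. The reverse primer is the reverse complement of D plus its first 24. Later, lacZ must follow the gene's direction.

**3. Should her labmate copy this choice?**

He should build both orientations, swapping the cassette-binding segments, because evidence from one locus does not establish a rule. He should keep whichever retains the correct digest and streptomycin sensitivity after retransformation and regrowth.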